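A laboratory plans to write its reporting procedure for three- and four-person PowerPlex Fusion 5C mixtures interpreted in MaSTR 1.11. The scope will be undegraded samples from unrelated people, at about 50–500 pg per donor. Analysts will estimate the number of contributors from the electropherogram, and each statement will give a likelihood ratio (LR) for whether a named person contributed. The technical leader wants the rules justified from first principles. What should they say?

Begin with the sample. Its peaks are the summed products of several people's DNA, and each person is the same contributor at every locus. A model with N contributors therefore offers N positions, and a true donor must fill one of them throughout.

Write R(j) for the LR of the entire profile with the named person fixed in position j. The proposition that the person contributed covers all N alternatives, each with prior weight 1/N, so

LR = (1/N) × Σ R(j), for j = 1 to N.

MaSTR calls this Overall and labels it "sub-sub-source". A procedure written from the labels would choose Simple, marked "sub-source", which omits the position constraint. That choice matters most when N is one too high. Non-contributors then obtain Simple LRs between roughly ten thousand and tens of billions, although their Overall LRs sit below or around 1. True donors keep strong Overall support, mostly moving no more than about a hundredfold.

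The constraint has a price when N is one too low and nobody is known. Overall then falsely excludes donors over twice as often as Simple, losing most minor or equal donors while usually sparing clear majors. Undercounting with a known minor can cost even the largest donor on both measures.

A test follows too. A calibrated LR averages at most 1 among non-contributors, so P(LR ≥ x) ≤ 1/x for them.

The procedure should therefore contain these rules.

1. Analyse a known mixture at N and N + 1, logging both LRs for donors and several non-contributors.
2. Simulate many non-contributors under each model, allowing about one per thousand at most to reach 1,000.
3. Investigate the model if both LRs inflate. Verify definitions and add mixtures if neither does.
4. Where only Simple inflates, adopt Overall for statements.
5. Run all plausible counts in ambiguous cases, at 3–30 minutes apiece, as a first measure whose casework value is still unconfirmed. State every conclusion that changes.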